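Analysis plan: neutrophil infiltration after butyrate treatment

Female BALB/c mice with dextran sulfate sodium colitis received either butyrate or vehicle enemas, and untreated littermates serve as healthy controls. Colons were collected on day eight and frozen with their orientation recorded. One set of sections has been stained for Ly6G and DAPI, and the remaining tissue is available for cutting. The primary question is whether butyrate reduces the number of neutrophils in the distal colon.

The customary analysis would count every Ly6G-positive cell and subtract the healthy mean. We will not use it, because distal absorptive colonocytes themselves express Ly6G strongly, even without inflammation. They could supply most positive cells, although the size of the imaging error is unmeasured. Their numbers can also rise with inflammation or fall with ulceration, leaving no constant baseline. If butyrate preserves epithelium, it could appear to worsen infiltration. Stricter thresholds and isotype controls would not remove this bias.

**Staining.** New sections will be labelled for neutrophil elastase, E-cadherin and DAPI. We will not substitute S100A8 or lipocalin-2, which inflamed epithelium can express.

**Pilot.** We will first test healthy proximal, healthy distal and inflamed tissue, adding Ly6G to establish how our clone and fixation behave. We expect epithelial Ly6G distally and little or none proximally.

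**Sampling.** Sections will come from 1 cm above the anus in every animal and will be coded before scoring.

**Cell identity.** This is the decisive step. E-cadherin-positive cells will be assigned to epithelium first. Only elastase-positive cells lacking E-cadherin will count as neutrophils, and a subset will be inspected for ring-shaped or lobed nuclei. Neutrophils within epithelium and crypt abscesses will be scored manually, because adjacent signals overlap.

**Endpoint.** Each mouse will contribute one value, its total neutrophils divided by the total millimetres of muscularis mucosae examined. Area is unsuitable because oedema enlarges it. We will report the difference between butyrate and vehicle with a confidence interval.

**Quality control.** Healthy distal counts should approach zero. Continuous rows of counted cells along crypts or the surface will prompt review of the epithelial classification. Since this procedure has not been benchmarked, we will check selected fields against manual counts. Figure legends will attribute rows of epithelial Ly6G staining to distal colonocytes.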